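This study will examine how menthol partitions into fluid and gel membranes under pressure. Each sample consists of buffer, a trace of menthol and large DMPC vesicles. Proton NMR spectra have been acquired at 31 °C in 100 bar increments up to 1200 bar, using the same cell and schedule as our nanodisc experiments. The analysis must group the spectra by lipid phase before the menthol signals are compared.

Phases will be assigned from the standard DMPC pressure–temperature diagram. That diagram needs correcting when an embedded protein disorders much of the lipid in a small nanodisc, which can postpone gelation by roughly 600 bar. These vesicles carry no protein, and a trace solute should barely move their transition, so no correction will be applied.

We will read off the boundary at 31 °C and confirm it against the drop in acyl-chain intensity. Spectra below it will count as fluid and those above as gel, with transitional points reported separately.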